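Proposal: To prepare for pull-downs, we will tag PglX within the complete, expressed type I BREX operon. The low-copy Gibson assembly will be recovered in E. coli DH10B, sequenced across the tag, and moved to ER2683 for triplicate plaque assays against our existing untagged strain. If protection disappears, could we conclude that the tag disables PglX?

Review: A possibly costly construct is grown in an intermediate host, and only part of it is rechecked. Growth favours cells that escape a cost, so what gets tested may differ from what was built. Heat-sensitive yeast can likewise seem rescued by a deletion when they have regained their unstable protein, possibly through a selected second mutation. Here, an unseen change elsewhere in the operon could erase protection and condemn a harmless tag.

DH10B is the wrong first host for this operon: assemblies come back with inactivating mutations, probably because the active system harms it. Transform directly into ER2683, which yields correct clones, and sequence whole plasmids from several colonies. Blame the tag only if otherwise intact plasmids fail to protect.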